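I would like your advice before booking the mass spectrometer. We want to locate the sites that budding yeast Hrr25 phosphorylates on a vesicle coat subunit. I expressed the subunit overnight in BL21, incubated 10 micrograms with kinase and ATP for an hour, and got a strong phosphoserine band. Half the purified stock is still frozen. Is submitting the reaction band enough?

Submit the frozen stock too. Even a protein with no kinase domain can leave E. coli carrying phosphoserine, phosphothreonine and phosphotyrosine, so your band may predate the reaction. Nobody can tell without measuring it. Search both samples for all three modifications, and assign Hrr25 only new or increased sites. Repeat the blot with a no-kinase reaction from that stock, subtracting its signal per unit substrate from the complete reaction's. The gain must be reproducible and need ATP and active enzyme. Keep these baselines even after phosphatase treatment, which can be incomplete.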